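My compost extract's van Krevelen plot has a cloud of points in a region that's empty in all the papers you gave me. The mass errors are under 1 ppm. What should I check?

Check for wrong formulas first. An error under 1 ppm doesn't make an assignment unique, especially at higher masses with N, S and P allowed. Colour the plot by elemental class, then plot error against m/z. Misassigned points tend to be rich in heteroatoms, with errors more scattered than, or offset from, those of the ordinary CHO peaks.

Next, inspect five or ten of the cloud's strongest peaks in the raw spectrum. The carbon-13 partner should be about 1.1% per carbon, while M+2 near 4.5% suggests sulfur and near 32% suggests chlorine. Salty compost extracts can form chloride adducts in negative mode, which better desalting reduces. As a test, reassign with isotope peaks removed and at most three N, one S and no P, and see whether the points move into familiar series.

Then look for the same masses in your process blank. Fatty acids and surfactants are common contaminants at high H/C. Flag anything less than about ten times its blank intensity.

The cloud could also be real, since compost is fresher than most natural organic matter. Lipids fall around H/C 1.5 to 2 with O/C below 0.3, peptides at similar H/C with O/C 0.3 to 0.6, and sugars above O/C 0.7. If the points form homologous series, pass the isotope checks and recur in a fresh extraction, keep them, and fragment a few before naming a compound class. When you do, especially for CHOS peaks, also look for P, Cl or F losses that the formula can't supply. If these recur, the peak may be misassigned or hide an unresolved ion, so reassign with those elements and confirm by isotopes or higher resolution.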